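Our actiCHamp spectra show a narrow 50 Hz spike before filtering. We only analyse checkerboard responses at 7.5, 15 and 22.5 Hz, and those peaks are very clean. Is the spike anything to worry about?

No, that's ordinary mains pickup, and it's normal in unfiltered recordings. A narrow 50 Hz spike is far from 7.5, 15 and 22.5 Hz and from the neighbouring bins you'd use to estimate noise, so carry on with your analysis.

You don't need a notch filter, though a 40 Hz low-pass will tidy waveforms for figures. If the spike ever becomes much larger on one channel, check that electrode's contact. If it jumps everywhere, check the ground and nearby power supplies.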